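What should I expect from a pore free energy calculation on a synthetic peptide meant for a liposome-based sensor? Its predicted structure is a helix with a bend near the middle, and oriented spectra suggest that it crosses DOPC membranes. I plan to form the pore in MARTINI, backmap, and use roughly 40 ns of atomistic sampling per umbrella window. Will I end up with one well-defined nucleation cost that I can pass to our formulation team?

You may well get a smooth, apparently converged curve, but its height could depend on the secondary structure you assign. That happens with melittin backmapped from MARTINI 2.2 to CHARMM36, where 50 ns windows fail to erase the starting structures. There, a kinked assignment costs around 25 kJ/mol more than an unbroken helix in cholesterol-free POPC. Labs report mixed results, and you shouldn't assume that either the size or the direction carries over to your peptide, so test it directly.

Your spectra make an unbroken helix the working default, unless you have evidence of bending inside the pore. In MARTINI 2.2, give every backbone dihedral, including those at the ends, a 60° proper form with a 400 kJ/mol force constant. Set up the bent version identically and make three independent replicas of each. Inspect how many peptides line each pore, and in what shapes, after 50 ns of atomistic simulation. Then compute both profiles, however similar the pores appear.

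If they agree within replica error, hand over the helical value. If not, send both as dependent on preparation, without favoring the lower one.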